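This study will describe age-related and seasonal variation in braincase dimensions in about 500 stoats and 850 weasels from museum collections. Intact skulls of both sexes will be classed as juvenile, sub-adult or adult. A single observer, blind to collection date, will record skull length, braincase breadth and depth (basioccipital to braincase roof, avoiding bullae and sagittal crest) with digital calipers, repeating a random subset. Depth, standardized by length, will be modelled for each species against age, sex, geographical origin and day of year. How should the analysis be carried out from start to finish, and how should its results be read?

I would start by checking dates, localities and age assignments, then calculate measurement error from the repeats. Caliper error of roughly a tenth of a millimetre is small against a depth change of several percent in this many skulls. Next I would tabulate age, sex and origin by month to see which comparisons the collections support.

My main concern is that age and season are linked, because both species are born mostly in spring or early summer. A single annual curve could turn juvenile development into an apparent repeating cycle. That could be a large distortion, but the recorded age classes let me address it. For each species, I would fit an additive model with age, sex, origin and age-specific day-of-year smooths, allowing sex differences where coverage permits. Only the adult curve should be cyclic, with younger animals followed continuously across New Year.

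I also wonder whether relative depth could fall merely because skulls lengthen. That matters in juveniles but much less once length plateaus. I would check by modelling log depth with log length as a covariate, and by examining absolute depth, length and breadth separately.

Finally, each animal is measured once, so seasonal trapping or mortality could change who is sampled. To mimic shrinkage and regrowth, these would have to favour different skull shapes in alternating seasons, within sex and region and independently of size. I think that unlikely to dominate.

After checking residuals and sensitivity to dropping individual collections, I would plot fitted curves with intervals and report peak-to-trough percentages. I expect depth to peak in the first summer, decline into winter and partly recover in adults. If absolute depth follows that pattern while length holds steady, I would read it as population-level evidence of seasonal shrinkage and regrowth, resembling Dehnel's phenomenon in shrews. Demonstrating reversal within individuals would require repeated imaging of living animals.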